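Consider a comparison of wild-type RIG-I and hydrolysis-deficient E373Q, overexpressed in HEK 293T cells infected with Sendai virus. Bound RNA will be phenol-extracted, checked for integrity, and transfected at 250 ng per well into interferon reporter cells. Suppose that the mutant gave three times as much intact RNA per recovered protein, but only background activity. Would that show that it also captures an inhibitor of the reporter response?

Degradation is the usual suspect when RNA does nothing, but this RNA would be intact. More telling is that the argument lets one kind of cargo increase on a fixed amount of carrier while assuming that the other stays put. Where capacity is limited, a gain for one occupant is a loss for another. On rapid test strips, for instance, surplus detector antibody can weaken the line, probably by covering sites that the capture antibody needs.

Here the carrier is RIG-I, which uses hydrolysis to leave host RNA. If we assume that the mutant keeps its viral cargo, we expect a third of normal activity, and must invent an inhibitor to explain the rest of the loss. Yet that cargo may never have been collected.

Near-background activity is the expected result for E373Q, probably because host duplexes, especially in 28S ribosomal RNA, hold the protein in place of viral ligands. It does not establish an inhibitor. To separate the explanations, add mutant RNA to a fixed dose of wild-type RNA, and compare with the same dose topped up with inert carrier RNA. An inhibitor should depress the response, whereas missing ligand should not. Also quantify viral RNA in inputs and pulldowns. Displacement should give poor recovery from similar inputs, while a low input would point to suppressed infection.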